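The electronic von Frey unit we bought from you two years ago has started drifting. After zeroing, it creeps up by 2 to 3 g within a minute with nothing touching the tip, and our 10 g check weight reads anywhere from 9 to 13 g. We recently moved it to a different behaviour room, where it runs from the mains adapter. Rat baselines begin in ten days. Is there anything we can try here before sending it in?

The move makes electrical noise or temperature the likeliest cause, although the sensor could have been overloaded in transit. Please try these in order:

1. Unplug the adapter and any computer cable, and run on batteries if your model allows. If the drift stops, stay on batteries or use the original adapter on another circuit, away from freezers and other motors.
2. Let the unit reach room temperature away from vents, then leave it on for 20 to 30 minutes before zeroing. Rest the probe on a solid bench, since hand warmth can cause drift.
3. With the power off, reseat the probe connector and tip. Then gently flex the cable while watching the reading. Jumps suggest a cable fault.
4. Repeat the test in the old room, which is the quickest way to separate room from instrument.

Recalibrate only once zero is stable. Then apply the 10 g weight ten times along the probe axis, looking for agreement within roughly 0.2 g, or your manual's tolerance.

If it still drifts in the old room, the load cell or electronics probably need repair. Send us the serial number and readings straight away, and ask about turnaround and loan availability. Manual filaments with the up-down method are a sound fallback, provided you use them throughout the study, since the two methods give different thresholds.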